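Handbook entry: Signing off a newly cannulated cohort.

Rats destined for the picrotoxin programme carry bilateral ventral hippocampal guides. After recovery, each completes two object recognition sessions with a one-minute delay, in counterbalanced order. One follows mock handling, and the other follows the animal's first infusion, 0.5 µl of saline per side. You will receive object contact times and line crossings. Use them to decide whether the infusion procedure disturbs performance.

1. Confirm what was infused, because this determines the analysis. Ventral picrotoxin at 100–150 ng per side can provoke seizure-related signs in most rats and curtail sampling without added stressors, confounding memory scores. These animals have received only saline, so proceed routinely, without seizure rescoring.
2. Exclude rats exploring for less than 5 seconds in either phase, because such brief contact gives unreliable scores.
3. Compare sample contact and crossings between sessions, since handling can alter activity. Roughly 30 seconds of sampling suggests adequate exposure.
4. Compute (novel − familiar)/(novel + familiar), which adjusts for total exploration. Test it against zero, and estimate the paired difference with its confidence interval. Do not skip this because the delay is brief, as one-minute recognition can depend on the hippocampus, at least dorsally.
5. Sign off the cohort if preference is clear in both sessions and any difference is acceptably small. Read a reliable drop as a procedural effect.
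6. Check drug tolerability in your own animals when dosing eventually begins, because experience varies between laboratories.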